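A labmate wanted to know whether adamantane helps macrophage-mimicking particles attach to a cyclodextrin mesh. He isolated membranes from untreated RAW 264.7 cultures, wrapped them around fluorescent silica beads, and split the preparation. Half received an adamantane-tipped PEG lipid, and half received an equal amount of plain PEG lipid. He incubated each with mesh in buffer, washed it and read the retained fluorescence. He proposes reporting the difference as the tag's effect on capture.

His analysis is appropriate. Tagged versus untagged comparisons become misleading when live macrophages are cultured with an adamantane sugar, because the exposure activates them and increases adhesion independently of cyclodextrin. Here the tag was added to isolated membranes on beads, and the assay contains no living cell that could make more CD11b or build actin. Activation markers and sugar controls would therefore add nothing. He should express retained fluorescence as a fraction of input and report the difference across replicate preparations, as he intended.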